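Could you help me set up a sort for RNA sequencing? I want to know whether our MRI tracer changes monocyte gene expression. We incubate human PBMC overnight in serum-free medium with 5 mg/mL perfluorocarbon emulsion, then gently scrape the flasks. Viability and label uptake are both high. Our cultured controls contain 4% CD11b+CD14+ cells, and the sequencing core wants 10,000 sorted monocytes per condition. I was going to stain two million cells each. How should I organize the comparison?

A quick comparison could mistake selective monocyte recovery for altered gene expression, and your sort could fall well short. Labeling can reduce the measured fraction roughly tenfold despite good viability, so expect about 0.2–0.5%.

Budget 10,000 / (0.04 × 0.05), or five million live events. Assuming 90% viability and 50% recovery through staining, gating and sorting, stain about 11 million labeled cells.

That factor rests on little evidence. Before sequencing, pilot paired cultures from several donors, including any transport, and replace 0.05 with slightly less than your lowest labeled-to-unlabeled ratio.

During the pilot, compare absolute monocyte yields, inspect the scraped flasks and stain a further cold EDTA rinse. Add CD64 and HLA-DR to identify monocytes independently of CD14. Monocytes on the plastic indicate adherence, whereas preserved numbers with dim CD14 indicate marker loss.

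For marker loss, consider the independent gate for both conditions. For physical loss, no harvesting fix is validated. Compare expression within donors, but report that differences may reflect which cells you recovered. Sorting longer will not remove that bias.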